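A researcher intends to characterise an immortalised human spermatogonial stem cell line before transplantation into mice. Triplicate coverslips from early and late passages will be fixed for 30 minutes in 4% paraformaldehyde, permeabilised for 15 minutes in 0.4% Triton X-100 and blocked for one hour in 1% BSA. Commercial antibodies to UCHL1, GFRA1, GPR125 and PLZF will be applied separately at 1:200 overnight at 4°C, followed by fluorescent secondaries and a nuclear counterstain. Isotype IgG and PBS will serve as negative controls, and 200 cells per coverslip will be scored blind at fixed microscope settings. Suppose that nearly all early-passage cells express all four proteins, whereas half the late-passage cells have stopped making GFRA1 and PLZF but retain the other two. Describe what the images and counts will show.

Your fluorescence will report bound antibody, so the main question is whether cells lacking GFRA1 or PLZF would really look dark. Isotype and PBS controls reveal general stickiness and autofluorescence, but not a primary antibody's own cross-reactivity. To hide the loss, though, that binding would have to approach the true signal in brightness and location. Nothing here suggests it would, and a known negative cell type would check it.

Triton could also extract some GPI-anchored GFRA1, but 30 minutes of fixation should retain enough to score. Extraction would affect both passages, so it would not selectively blank half the late cells.

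I would expect nearly all early cells to stain for each marker, with PLZF nuclear, UCHL1 largely cytoplasmic, and GFRA1 and GPR125 at the membrane and in some cytoplasmic puncta. Late coverslips should remain almost uniformly positive for UCHL1 and GPR125, while roughly 100 of 200 cells stain for GFRA1 or PLZF. The remainder will show counterstained nuclei with only background signal, once existing protein has turned over. Because the antibodies are applied separately, you would need a double stain to show that the same cells lost both.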